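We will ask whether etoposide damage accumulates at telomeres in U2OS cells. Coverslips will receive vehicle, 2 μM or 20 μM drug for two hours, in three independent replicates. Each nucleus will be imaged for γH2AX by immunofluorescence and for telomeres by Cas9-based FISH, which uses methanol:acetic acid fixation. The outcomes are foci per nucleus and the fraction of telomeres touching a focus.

Antibody staining will come first, because methanol:acetic acid extracts histones and would erase most γH2AX foci. We will fix in methanol (5 minutes, −20°C), complete primary and secondary staining, then refix in 1:1 methanol:acetic acid (20 minutes, −20°C) for FISH. Finished staining survives without a crosslinker. Counts should hold, but contrast and measured overlap can fall, so thresholds will be set on fully processed samples and all groups treated identically. Because results vary between laboratories, we will first check post-FISH counts against methanol-only coverslips, especially at 2 μM.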